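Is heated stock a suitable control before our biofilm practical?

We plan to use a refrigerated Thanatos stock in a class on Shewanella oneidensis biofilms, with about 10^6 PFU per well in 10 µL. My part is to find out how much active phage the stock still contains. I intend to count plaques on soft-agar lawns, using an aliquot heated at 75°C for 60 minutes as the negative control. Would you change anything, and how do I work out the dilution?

Heated stock is the usual control, and its weakness shows up when stained biofilm readings are divided by it. It may increase biomass itself, which would hide stimulation by live phage and inflate removal. That finding differs between labs, so anyone measuring biomass should check their heated stock against plain medium.

You are counting plaques, however. A plaque needs infectious phage, and additional bacterial growth can't produce one. Your control is sound, so follow the ordinary procedure.

1. Grow a fresh host culture, and keep molten soft agar just warm enough to pour.
2. Heat your control aliquot as planned and let it cool.
3. Make tenfold serial dilutions of the live stock, mixing well and changing tips at each step.
4. For each dilution, combine 100 µL with host culture and soft agar, and pour it over a base plate. Prepare three plates per dilution.
5. Plate the heated aliquot in the same way.
6. Incubate at your usual host growth temperature until the lawns are even and plaques are visible.
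7. Inspect the heated control, which should have no plaques. Any that appear point to incomplete inactivation or contamination, so repeat with fresh materials in that case.
8. Choose a live-stock dilution with roughly 30 to 300 well-separated plaques per plate, and average its counts.
9. Calculate PFU/mL = mean count / (0.1 mL × dilution), writing the dilution as a fraction, such as 10^-7. The control never enters this formula.

Delivering 10^6 PFU in 10 µL requires a working stock of 10^8 PFU/mL. If your titer is below that, get a fresh stock. Otherwise, divide the titer by 10^8 and dilute by that factor in growth medium for the class.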